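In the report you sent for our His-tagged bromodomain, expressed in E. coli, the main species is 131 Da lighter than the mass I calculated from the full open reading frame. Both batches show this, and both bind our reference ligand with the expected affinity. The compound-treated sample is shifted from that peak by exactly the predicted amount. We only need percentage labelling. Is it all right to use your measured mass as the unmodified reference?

Yes, use the measured mass. A loss of 131 Da matches removal of the initiator methionine, which E. coli methionine aminopeptidase does routinely when the second residue is small, such as glycine, alanine or serine. Many His-tag constructs have glycine in that position. With two consistent batches, normal ligand binding and the predicted adduct shift, there is no need for further characterisation or new protein.

Calculate percentage labelling as 100 times the adduct intensity divided by the sum of the adduct and unmodified intensities, taking both from the same deconvoluted spectrum. Keep the processing settings the same throughout, and include a DMSO-only control from each batch to establish the reference mass and the background at the adduct position. The calculation assumes that both forms ionise similarly, which is usually reasonable for a small molecule attached to a protein.

You may also see a smaller peak 178 Da above the main species, sometimes with another at 258 Da. These are gluconoylated and phosphogluconoylated forms, which are common in His-tagged proteins from E. coli and will appear in the control too. They normally label like the main species, so either use the main peak and its adduct alone or include both the labelled and unlabelled versions of each form.

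For your methods section, it is enough to say that the observed mass was consistent with removal of the N-terminal methionine and was used as the unmodified reference.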